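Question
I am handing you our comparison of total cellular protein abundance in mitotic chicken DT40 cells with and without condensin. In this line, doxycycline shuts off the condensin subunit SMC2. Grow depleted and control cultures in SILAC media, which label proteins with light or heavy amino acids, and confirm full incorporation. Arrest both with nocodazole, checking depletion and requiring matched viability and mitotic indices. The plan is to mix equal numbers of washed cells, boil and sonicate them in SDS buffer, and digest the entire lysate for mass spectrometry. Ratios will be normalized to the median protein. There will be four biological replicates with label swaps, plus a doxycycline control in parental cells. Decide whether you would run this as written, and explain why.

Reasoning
Your final number is a heavy-to-light peptide ratio divided by the median ratio. For it to reflect abundance, each protein must be fully labelled, come from comparable cells, and reach the digest equally well from both cultures.

Recovery is where I would look first, because losing condensin changes the compaction and mechanical strength of mitotic chromosomes. If you were isolating chromosomes or discarding an insoluble pellet, a protein could be recovered differently with no change in its cellular amount. But you mix intact cells, boil and sonicate in SDS, and digest everything. A protein that moves from chromatin to cytoplasm stays in the same tube, and losses after denaturation should affect both labels alike. That concern falls away.

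Next, the cells themselves might differ. Depleted cultures could arrest less efficiently or die more, so that you compared mitotic cells with a partly interphase or leaky population. Requiring matched mitotic indices and viability addresses this, and you confirm the depletion directly. Incomplete labelling is excluded by your incorporation check, while label swaps expose isotope-specific effects and light contaminants. Doxycycline can affect mitochondrial translation, which your parental control would reveal.

That leaves the division by the median. If every protein rose by the same proportion, perhaps because depleted cells were larger, normalization would erase the change. Your ratios therefore describe each protein relative to the bulk proteome. That is the ordinary meaning of this comparison, and the same step usefully removes errors in cell counting. I see no particular reason for condensin loss to shift so many proteins that the median becomes misleading.

I would expect SMC2 to fall sharply and most proteins to stay near one. Its partners may fall too, since unassembled subunits of complexes are often degraded, although the experiment does not depend on that. A largely flat result would be believable.

I am confident in the design, because the plausible routes to a false ratio are either closed by the preparation or covered by your controls. I would run it as written.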